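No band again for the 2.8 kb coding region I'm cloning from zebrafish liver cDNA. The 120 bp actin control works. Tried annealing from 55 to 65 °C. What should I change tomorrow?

Make fresh cDNA designed for long transcripts. My best bet is that yours is too short, since a 120 bp actin product amplifies even from degraded RNA or incomplete cDNA.

1. Check the RNA on a clean gel. If the 28S and 18S bands aren't sharp, extract again from fresh liver homogenized immediately in TRIzol.
2. Reverse transcribe 1 µg with oligo(dT) or a gene-specific 3′ UTR primer, since random hexamers favor short products. Heat RNA and primer at 65 °C for five minutes, chill, then use SuperScript IV or similar at 50 to 55 °C for 30 minutes.
3. Use Q5 or Phusion with 1 µL of cDNA per 25 µL, the manufacturer's calculated annealing temperature, two minutes of extension and 35 cycles. Leave cloning tails out of that calculation, and try a second tube with 3% DMSO.
4. Alongside, pair each cloning primer with a nearby internal primer, if you have them. Getting only the 3′ product suggests incomplete cDNA or a bad forward primer. Getting neither suggests low expression or the wrong isoform, so check Ensembl and ZFIN and try embryo cDNA.

If both ends amplify but the full length won't, amplify two overlapping halves and join them by Gibson assembly, or order the sequence synthesized.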